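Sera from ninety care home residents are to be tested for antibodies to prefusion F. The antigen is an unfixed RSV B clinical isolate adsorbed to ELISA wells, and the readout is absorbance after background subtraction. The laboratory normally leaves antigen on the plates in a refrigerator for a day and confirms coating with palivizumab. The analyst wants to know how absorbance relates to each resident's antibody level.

Let a well contain N accessible F molecules, with fraction f in the prefusion form. In the linear range, a prefusion-specific antibody such as AM22 gives P = aNf, while palivizumab, which binds either form, gives T = bN. The constants reflect antibody concentration and detection.

A resident's prefusion-specific signal likewise scales with f. Falling f therefore mimics scarce antibody, while T reveals nothing.

Forming I = P/(P + T) = af/(af + b) cancels N. Because a and b are unknown, I does not equal f, but R = I(t)/I(0) tracks relative retention.

Handling determines R. Many clinical isolates are less stable at 4 °C than at 20 °C, and a refrigerated day may cut R by half or more in a sensitive one. Decline continues more slowly at 20 °C, so begin with a one- to two-hour coat there in PBS and assay immediately.

That recipe is unvalidated, and the supporting evidence is narrow. Measure R in triplicate at both temperatures at baseline, 12 hours, 24 hours and the planned duration. Accept refrigeration only if R remains near 1.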